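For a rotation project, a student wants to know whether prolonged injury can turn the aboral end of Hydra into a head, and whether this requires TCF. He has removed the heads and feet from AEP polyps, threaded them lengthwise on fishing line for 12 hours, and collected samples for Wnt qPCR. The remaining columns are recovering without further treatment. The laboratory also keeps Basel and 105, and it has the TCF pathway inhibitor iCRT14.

**Question 1. If Wnt expression has risen, should he expect ectopic heads?**

He should not. All three strains turn up Wnt pathway genes after 12 hours of impalement, yet Basel and 105 form ectopic oral structures and AEP does not. Even within Basel, early expression does not distinguish animals that retain their organizers from those that lack them, although only the latter make ectopic heads. The signal shows that the tissue has responded to wounding. His most important change is to use Basel, the best characterized option, or 105.

**Question 2. Would changing the strain be enough?**

It would still give few or no aboral heads. The oral wound probably recovers its inhibitory ability first and suppresses the far end, so it must be removed again. He should amputate the head and foot, immediately thread the column lengthwise, and wait 12 hours. He should then take out the line, cut off the oral half, and let the aboral half recover. Four days after injury, he should count ectopic tentacles on each animal, expecting responses to range from one tentacle to a whole head.

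**Question 3. How can he make the TCF test interpretable?**

He should first run a pilot to find his own response frequencies and set sample sizes. It needs headless, footless Basel impaled transversely through the midcolumn for 12 hours as a positive control, impaled intact animals as a negative control, and an immediate-withdrawal group to test duration. Including AEP is worthwhile, because the limited evidence against it comes only from transverse wounds. If AEP induces Wnt genes but makes no ectopic heads while the positive control does, background is a likelier cause than technique.

He can then let operated animals of a responsive strain recover in either 5 µM iCRT14 or 0.05% DMSO. Fewer ectopic tentacles with the inhibitor would support TCF dependence.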